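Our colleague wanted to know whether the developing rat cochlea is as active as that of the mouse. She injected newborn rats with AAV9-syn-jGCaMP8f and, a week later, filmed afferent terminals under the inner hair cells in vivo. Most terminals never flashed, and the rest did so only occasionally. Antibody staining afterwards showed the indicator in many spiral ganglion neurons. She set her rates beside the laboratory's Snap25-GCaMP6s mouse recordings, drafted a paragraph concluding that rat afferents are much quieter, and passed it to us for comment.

The comparison cannot yet support a species difference, because the labelling differs too. Within mice, neonatal delivery of this virus can give around tenfold fewer detected transients than transgenic GCaMP6. Probably the tiny terminals contain too little indicator for weak events to clear photon noise. Her staining does not answer this concern, since antibodies reveal amounts of protein too small for live imaging. Restricting the denominator to labelled terminals will not help either.

That explanation rests on limited mouse evidence and has not been tested in isolation. The vector may behave differently in rats, so we recommend this course.

1. Plot each terminal's rate against its resting brightness and noise. Quieter dim terminals suggest lost events, although a flat plot proves little if all are dim.
2. Obtain baseline rates from a transgenic rat with bright afferents, if one is available, and judge the virus against it. Otherwise, report lower bounds and drop the species claim.
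3. In new preparations, keep the cochlear duct sealed when removing bone, because tears exaggerate supporting-cell waves. Record pillar and modiolar terminals for five minutes or more.
4. Substitute breath-blurred frames without shortening the movie, remove sideways drift, and interpolate the traces there.
5. Outline terminals on the top-hat-filtered average image with Voronoi-Otsu labelling. Match each to its closest hair cell, using correlation when unsure.
6. Convert fluorescence to (F − F0)/F0, with F0 as baseline. Count peaks taller than two standard deviations of the trace and wider than 200 ms at half height.
7. Express counts per minute, merging peaks within one second when pooling a hair cell's terminals. State the share of visible terminals that were active and how long they were watched.

Her virus could still show whether a treatment abolishes activity in identically injected littermates. An absolute rate demands evidence that ordinary events are bright enough to see.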